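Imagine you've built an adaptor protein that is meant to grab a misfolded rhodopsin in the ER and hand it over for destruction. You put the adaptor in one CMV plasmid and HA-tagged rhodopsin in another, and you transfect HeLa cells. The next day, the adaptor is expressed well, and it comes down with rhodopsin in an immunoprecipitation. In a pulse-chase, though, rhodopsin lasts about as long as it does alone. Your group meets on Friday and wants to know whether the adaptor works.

Most of us would add more adaptor. But think about what happens after binding. The cell has to ubiquitinate that rhodopsin and pull it out of the membrane, using factors you never transfected. If CMV has swamped them with substrate, more adaptor only lengthens the queue, and a good design looks dead.

So your first move, and the one that matters most, is to give rhodopsin a weaker promoter. SFFV U3 is a reasonable choice in HeLa, though you should check its output in your cells. The adaptor can keep CMV. Could you just dilute the old plasmid? That may help, but some cells can still get too much.

Second, settle the rhodopsin dose. Try 50 to 500 nanograms per well of a six-well plate, topping up to equal DNA with empty vector. Take the lowest level you can measure reliably.

Third, vary the adaptor. Go gently, because a large excess can destroy proteins it would normally spare.

Fourth, run an unrelated HA-tagged protein in the same vector as rhodopsin. Work out rhodopsin with adaptor over rhodopsin without, and divide by that same ratio for the control. That's your fraction remaining.

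Fifth, compare this fraction across rhodopsin doses. Does it drop as you express less? Then the higher dose was hiding degradation, and you should work where it flattens out. Before declaring resistance, show that a known sensitive substrate disappears in your setup.

Sixth, repeat the chase. Surface staining won't substitute, since the surface pool can hold steady while new protein is being destroyed.

Do save the CMV rhodopsin for pull-downs, where lingering complexes help you, although they only prove binding.

I should say that saturation is the likely explanation, inferred from qualitative evidence on one effector and substrate family in HeLa. Some systems cope well with CMV. If yours passes step five, keep it.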